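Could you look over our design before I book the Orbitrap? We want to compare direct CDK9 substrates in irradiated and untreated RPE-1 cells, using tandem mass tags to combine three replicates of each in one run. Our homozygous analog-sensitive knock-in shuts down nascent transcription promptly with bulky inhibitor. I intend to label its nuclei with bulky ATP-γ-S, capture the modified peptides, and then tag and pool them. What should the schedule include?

Allow time to raise the kinase level first. The transcription response shows that your allele can be inhibited, but endogenous CDK9 might still transfer too little thiophosphate to reveal even familiar targets. Multiplexing cannot quantify sites that never acquired label.

Express tagged, analog-sensitive CDK9 in the knock-in, then split that population between treatments. Verify the increase on an immunoblot, and pull down the tag to establish that cyclin T1 comes with it.

Next, run a small labeling pilot with and without the construct. Include wild-type nuclei given analog and overexpressing nuclei given normal ATP. Treat aliquots with p-nitrobenzyl mesylate and probe for thiophosphate ester. You want a clear rise in specific signal, which is worth checking because the benefit is not established across kinases. If the original line already labels strongly and yields known targets such as SPT5, use it instead.

Carry both negative controls into the full experiment. Finally, since surplus CDK9 could modify proteins it normally ignores, test your hits by inhibition at native expression and with purified enzyme.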